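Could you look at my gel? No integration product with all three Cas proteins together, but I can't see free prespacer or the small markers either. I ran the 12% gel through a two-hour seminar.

I can't see an image here, but your small DNA most likely ran off the bottom during the seminar. Losing both the free prespacer and the small markers points to the run, so this gel doesn't show that integration failed. A short product could have run off too.

The remaining ladder is the quickest check:

- If the large markers are visible and unusually far down, it was overrun. A product larger than the smallest surviving marker should still be on the gel, though it may be too faint to see.
- If the whole ladder is faint or missing, suspect staining or imaging. Stain with SYBR Gold for 10 to 15 minutes and check the channel, since an unlabelled ladder won't appear in a scan for labelled DNA.

Rerun any leftover reaction on a fresh 12% gel. For a minigel, try 150 V for 35 to 45 minutes, stopping when the bromophenol blue is about two-thirds of the way down. Include prespacer alone, a no-protein reaction, and Cas1 with Cas2 on a mature prespacer.

Treat samples with EDTA and proteinase K first so that bound DNA doesn't stay in the wells, and heat them in formamide if using a urea gel. Load only half of each, and set the power supply's timer if you need to leave.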